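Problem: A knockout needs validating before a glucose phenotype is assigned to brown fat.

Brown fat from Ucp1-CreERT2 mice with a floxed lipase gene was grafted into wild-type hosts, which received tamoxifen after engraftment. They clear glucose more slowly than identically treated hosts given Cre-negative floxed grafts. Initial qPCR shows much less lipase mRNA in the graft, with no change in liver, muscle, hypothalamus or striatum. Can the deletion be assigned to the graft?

Yes, and ordinary qPCR validation is appropriate.

A normal tissue panel can mislead when the whole mouse carries both the driver and the floxed gene. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells even when other brain samples look unaffected. That observation has limited support, but in such animals it warrants naming the site and surveying a fluorescent reporter cross before selecting PCR tissues.

Here the hosts are wild type. Their choroid plexus, like all their own tissues, has neither Cre nor a floxed allele, so searching it for recombination would add nothing. Finish the validation as follows.

1. Collect grafts from both groups at the same interval after tamoxifen. Check that they are comparably healthy and vascularized, and trim away host tissue.
2. Extract RNA, treat it with DNase and reverse transcribe equal amounts. Include controls without reverse transcriptase and without template.
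3. Amplify with a primer inside the floxed exon, alongside reference genes that are stable in both groups. Confirm that amplification efficiencies are close to 100%.
4. Subtract the reference Ct from the target Ct to obtain ΔCt. Subtract the control group's mean ΔCt to obtain ΔΔCt, and calculate relative expression as 2^(−ΔΔCt).
5. Compare the groups using each host as one replicate. Some transcript may remain, since grafts include vascular, stromal and immune cells that do not express Ucp1.
6. Report the reduction together with the donor and host genotypes, the tamoxifen schedule and the other tissues measured.

Both groups underwent surgery and received tamoxifen, so those treatments are already controlled. State that deletion was confined to donor-derived tissue, and proceed with the glucose analysis.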